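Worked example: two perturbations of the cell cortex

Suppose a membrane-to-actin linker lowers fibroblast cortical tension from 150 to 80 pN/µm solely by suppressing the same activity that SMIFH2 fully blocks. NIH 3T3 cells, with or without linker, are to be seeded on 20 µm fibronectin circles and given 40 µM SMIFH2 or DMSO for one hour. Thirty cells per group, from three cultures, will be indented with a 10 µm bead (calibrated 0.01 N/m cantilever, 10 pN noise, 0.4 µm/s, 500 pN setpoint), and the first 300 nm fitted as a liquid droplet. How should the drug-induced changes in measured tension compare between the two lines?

I'll start with what the premise requires. If the linker acts only by suppressing an activity that the drug abolishes, it has nothing left to act on once the drug is present. Both lines should then reach the same tension, although that need not be 80 pN/µm, since the linker may suppress the activity only partly.

My first concern is that SMIFH2, nominally a formin inhibitor, also inhibits myosins at concentrations like 40 µM. That could lower tension appreciably in both lines. To upset the comparison, though, it would have to affect them differently, and with the linker's only target blocked they should be mechanically equivalent. It can lower the shared endpoint, and it prevents me from identifying the shared activity as formin from this drug alone, but it should preserve the convergence.

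Next I wonder whether the instrument could create a false floor. Taking force as roughly 2π times tension times indentation, I get about 280 pN at 300 nm for 150 pN/µm and 150 pN for 80 pN/µm. Even 30 pN/µm gives nearly 60 pN, comfortably fitted against 10 pN noise. The exact prefactor depends on geometry, so the stiffest cells might reach the setpoint early, but a slightly shorter linear segment gives the same slope. Cytoplasmic elasticity and viscosity will matter more in softened cells, yet should add similarly to both lines and are unlikely to conceal a gap of 70 pN/µm.

I therefore expect a large fall in the cells without linker and a much smaller one in the linker cells, with both ending at about the same value, at or below 80 pN/µm. The drops should differ by about 70 pN/µm. If the linker already suppresses everything the drug affects, they will be 70 and zero. More likely both lines fall somewhat, so an illustrative endpoint of 60 would give drops of 90 and 20 pN/µm.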